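Dear colleague,

Whatever is hard to reach tends to look scarce. Electron microscopists locate proteins with gold-tagged antibodies, which can mark cell surfaces well yet barely mark the kidney's dense basement membrane. The bulky particles probably struggle through its mesh.

Virologists testing sera against hepatitis E can get false negatives because a membrane wraps the virus, hiding the shell that the antibodies recognize. In each case the target is there, but screened. Now consider your plan.

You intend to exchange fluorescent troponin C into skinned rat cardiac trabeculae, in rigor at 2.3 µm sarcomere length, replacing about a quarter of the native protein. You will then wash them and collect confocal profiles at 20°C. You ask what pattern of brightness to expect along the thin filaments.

Your protein must also find sites in both open and congested surroundings, and congested sites usually fill more slowly. The I-band, containing no thick filaments, resembles the cell surface, while overlap resembles the basement membrane. I suspect that overlap will look falsely poor in troponin.

In rabbit psoas, rigor exchange can leave troponin C brightest in the I-band, probably because of access. Not every lab agrees, and heart needs its own check. A viral wrapping can be stripped, but you need your lattice intact. So measure the optical blur, and test whether separate I-band and overlap densities fit better than uniform labeling. Take structure from intensity-normalized polarization, which should give a flat orientation profile in relaxed muscle despite uneven brightness.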